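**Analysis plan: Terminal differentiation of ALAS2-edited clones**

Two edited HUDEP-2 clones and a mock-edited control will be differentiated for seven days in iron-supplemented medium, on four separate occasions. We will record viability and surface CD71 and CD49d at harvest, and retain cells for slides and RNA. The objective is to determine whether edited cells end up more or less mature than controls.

Base the direction of the conclusion on blinded May-Grünwald-Giemsa staging, emphasizing nuclear condensation and cell size. CD71 and CD49d will be secondary, since heme deficiency with iron loading can lower both in less mature cells, and neither confirms the other. Evidence for this is limited, so we will compare readouts and disclose disagreement. We will attribute a lag to heme deficiency if 1 mM 5-aminolevulinic acid increases heme and mature forms and reduces ring sideroblasts. RNA comparisons will replace marker sorting with earlier-harvested controls that look no more mature than the clones.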